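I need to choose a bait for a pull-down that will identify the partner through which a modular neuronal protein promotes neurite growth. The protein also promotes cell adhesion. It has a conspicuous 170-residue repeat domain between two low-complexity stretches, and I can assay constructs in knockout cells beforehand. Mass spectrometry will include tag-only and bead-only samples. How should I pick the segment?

Sticky background proteins are the familiar concern, and the two control samples address them.

My choice of bait, though, depends on knowing where an activity lives, and the quickest test, cutting out a whole domain, can't establish that. The damage may extend to an element that remains next to the cut, with expression and other functions unharmed.

A repeat-free mutant might support adhesion but no neurites because a low-complexity stretch has stopped working. I'd then fish with the repeats and collect real binders that are irrelevant to growth.

Mapping comes first, then. I'll remove successive 20-residue pieces across the repeats and both stretches, skipping nothing, and trim from either end to learn whether anything without the repeats drives growth alone. Each indispensable piece will be exchanged for an equally long scrambled one, with growth and adhesion judged separately. If growth survives, that piece probably holds other parts apart and is poor bait by itself. I'll use the smallest growth-promoting fragment that includes the sequence required in the full protein.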